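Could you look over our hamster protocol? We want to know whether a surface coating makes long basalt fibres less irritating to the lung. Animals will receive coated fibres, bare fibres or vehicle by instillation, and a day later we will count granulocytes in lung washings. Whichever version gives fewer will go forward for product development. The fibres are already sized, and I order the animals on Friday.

These counts arise when saline reaches open airspaces and carries loose cells out. Cells in congested, thickened regions may stay behind, so the harsher fibre could win your comparison. That concern rests on slim mouse evidence and needs checking in hamsters.

Order additional animals for each arm, dose them alike, and fix their lungs without washing on the same schedule. With labels concealed, rate sections from each lobe for infiltrates, early granulomas and thickened interstitium. Credit the coating only if tissue and washings both improve. If counts fall while lesions remain severe, present both and declare no winner.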